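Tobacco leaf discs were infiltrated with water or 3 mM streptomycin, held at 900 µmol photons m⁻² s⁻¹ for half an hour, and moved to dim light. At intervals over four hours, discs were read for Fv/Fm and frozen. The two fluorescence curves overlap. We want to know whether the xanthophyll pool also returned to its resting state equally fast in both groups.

Strong light converts violaxanthin (V) through antheraxanthin (A) to zeaxanthin (Z), and epoxidation reverses this. Since A is halfway, the de-epoxidation state is DEPS = 100 × (Z + 0.5A)/(V + A + Z). Its decline in dim light therefore tracks epoxidation.

Fv/Fm instead reports photosystem II efficiency. Streptomycin can leave that unchanged while slowing the nuclear-encoded epoxidase, apparently indirectly and perhaps through blocked photosystem repair. Hence overlapping fluorescence curves cannot establish equal pigment recovery.

It follows that we must run the frozen discs by HPLC and compare DEPS over time. Equal peaks with a slower fall indicate reduced epoxidation.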